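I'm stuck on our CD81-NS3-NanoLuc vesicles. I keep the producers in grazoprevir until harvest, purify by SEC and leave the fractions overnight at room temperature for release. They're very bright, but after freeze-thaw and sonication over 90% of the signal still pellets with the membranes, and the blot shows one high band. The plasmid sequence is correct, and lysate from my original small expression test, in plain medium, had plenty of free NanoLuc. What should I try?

Leave out the grazoprevir and the overnight incubation. NS3 cleavage appears slow enough that some intact fusion reaches forming vesicles and releases its cargo there without any drug. Cargo loaded under inhibitor tends to stay tethered after purification, even through days at 37°C. Retained grazoprevir may contribute, since it binds very tightly and partitions into membranes, but cleavage can also stall in drug-free vesicles, for reasons that are unclear. Your drug-free lysate shows that the construct can cleave, so check that it also loads.

1. Grow small cultures with no drug and with your current dose as the uncleaved control. Harvest at 48 hours, purify cold, and use fresh or store at −80°C. Choose by free NanoLuc per particle, since cleavage before sorting reduces loading.
2. Confirm that the free band survives proteinase K unless Triton is added, and that unanchored NanoLuc loads much less.
3. Keep the existing prep as a tethered control. Rescue is a long shot, but you could dialyse an aliquot at 37°C against several changes of PBS with 0.5% BSA outside the bag as a drug sink, and blot at 0, 6, 24 and 48 hours.

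Judge these by blot, with your original lysate marking free NanoLuc, because detergent also moves uncleaved fusion into the supernatant.

If drug-free loading is poor, try a slower cleavage site or a DnaB mini-intein modified for C-terminal cleavage. Tenfold and hundredfold less drug, or washing and switching to plain medium for a 24 hour collection, are unproven options to compare against no drug.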